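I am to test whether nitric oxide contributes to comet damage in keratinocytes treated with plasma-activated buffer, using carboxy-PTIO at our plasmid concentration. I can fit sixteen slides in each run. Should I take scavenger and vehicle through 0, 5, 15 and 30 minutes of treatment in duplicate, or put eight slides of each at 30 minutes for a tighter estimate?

Either way, I am trusting a reagent in cells on the strength of its behaviour in a tube. Cells can suffer DNA damage from a compound that leaves bare DNA intact, and a single endpoint cannot say where breaks came from. Eight replicates could give me a very precise, false impression that nitric oxide doesn't matter.

Carboxy-PTIO can cause about 60% comet damage in lymphocytes all by itself. The evidence across other cells is mixed, and my keratinocytes may be fine, but without scavenger-only cells I couldn't interpret a failure to protect.

I'll take the time course, holding total scavenger contact constant, and run it three times. I'll try the zero point first, against buffer, vehicle and a positive control. If it is raised, I'll reduce the concentration and retest plasmid protection, switching scavenger if no concentration is both harmless and effective.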